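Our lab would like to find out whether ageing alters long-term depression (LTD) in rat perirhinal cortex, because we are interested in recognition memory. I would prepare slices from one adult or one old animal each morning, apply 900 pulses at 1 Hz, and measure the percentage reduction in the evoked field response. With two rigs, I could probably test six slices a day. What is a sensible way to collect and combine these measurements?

The amount of LTD a slice shows can depend on how many hours have passed since it was cut. In rat CA1, submerged at 25–28°C, your protocol produces none at 1–3 hours. Aged slices show roughly half the adult amount or less at 3–5 hours, and the difference mostly disappears by 5–7 hours.

Averaging a whole day can therefore wash out an age difference, and consistently testing one group later can create or conceal one. Even perfect matching at a single delay tells you only about that delay. The CA1 timetable isn't established for perirhinal cortex, so build the time course into your own experiment:

1. Write down the dissection time for each rat and treat it as zero.
2. Note when every induction train starts. Use a fresh slice for each train.
3. Give both ages the same target delays. With two rigs, you might begin with pairs at about two, four and six hours. If an unstable baseline holds up a slice, record its real time and aim for a similar delay in the other age group.
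4. Keep temperature, calcium, magnesium and chamber type constant, and interleave adult and old animals across days.
5. Calculate percentage depression over the same interval after every train.
6. Plot those values against hours since dissection, separately for each age, keeping track of which slices share a rat. Add early or late slices wherever coverage is thin.

Let that plot decide the final design. If LTD is robust and flat across your working range in both ages, keep your usual recovery time and combine the matched recordings by animal. If it emerges late or the age gap changes, record both ages in an earlier and a later window, balance start times within each, and report the two comparisons separately.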